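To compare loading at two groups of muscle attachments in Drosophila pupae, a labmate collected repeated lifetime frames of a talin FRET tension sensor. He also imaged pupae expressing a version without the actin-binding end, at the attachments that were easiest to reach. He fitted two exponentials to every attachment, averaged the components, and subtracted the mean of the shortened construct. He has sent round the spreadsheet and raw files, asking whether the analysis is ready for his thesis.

The analysis needs more work, chiefly because its zero is untested. Truncated controls ordinarily show more FRET, and hence shorter lifetimes, than their sensors. The opposite can occur with nuclear envelope sensors in mouse embryos. That exception is thinly documented and unexplained, so only his own checks can settle the matter for talin.

He should begin by refitting. Small regions seldom provide enough photons for two free lifetimes, and averaging mixes probable autofluorescence into the answer.

1. Fit the entire field by Poisson maximum likelihood to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a measured or fitted Gaussian instrument response. Use a single exponential if the second is unsupported.
2. Sum each attachment's photons over the frames, giving up faster dynamics.
3. Hold the fast τauto and the response at the field's values. Fit A, B and τsignal, and report τsignal.
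4. Scan the window's end point and trim the tail by one automatic goodness-of-fit rule, since late background inflates lifetimes.

He can then do the essential work on the baseline.

1. Image a donor-only construct, which should read longest. Efficiency is E = 1 − τ(sensor)/τ(donor-only), but this reference leaves zero force unknown.
2. Confirm that truncated talin localises like the sensor, then compare their means. Equal spread does not indicate failure.
3. Measure the control at both groups of attachments. It should stay constant, and a shift common to both constructs points to an artefact.
4. Relax the tissue and look for a shorter sensor lifetime than in matched controls. Rho-kinase inhibition against vehicle is the standard test, although he must confirm that it relaxes these muscles. Apply stretch too, analysing mean and variance, because sometimes only the distribution widens.

A well-localised, stable control qualifies as a baseline if it reads shorter and relaxation moves the sensor towards it, even partly. A longer control proves neither compression nor a broken sensor. The thesis should report relative tension from the same sensor at both sites, with pupae as replicates.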